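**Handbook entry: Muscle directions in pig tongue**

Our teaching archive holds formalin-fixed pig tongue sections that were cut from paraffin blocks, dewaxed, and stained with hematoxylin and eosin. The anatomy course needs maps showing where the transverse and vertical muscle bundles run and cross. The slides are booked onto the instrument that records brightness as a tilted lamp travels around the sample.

Use the archived slides as they are. Scattered light imaging calls for scanning in paraffin when gray matter is the target, because dewaxing suppresses its orientation signal and staining restores only part. This job concerns muscle, for which preparation stage matters much less, so no new sections are needed.

1. Wipe the glass clean and note any scratches, since both dirt and damage scatter light.
2. Set the exposure on the stained tissue without saturating it. Leave it fixed so that angles can be compared.
3. Tilt the light to about 45° and photograph a complete revolution at 10–15° intervals to capture the peaks.
4. Divide each photograph by the blurred, normalized diffuser image for that angle, which removes illumination bias.
5. Pair peaks about 180° apart at each pixel and calculate (φ₁ + φ₂)/2, modulo 180°. Keep multiple pairs, because they mark crossings.
6. Overlay the map on the stained image to confirm which directions belong to muscle, since collagen also gives oriented signal.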